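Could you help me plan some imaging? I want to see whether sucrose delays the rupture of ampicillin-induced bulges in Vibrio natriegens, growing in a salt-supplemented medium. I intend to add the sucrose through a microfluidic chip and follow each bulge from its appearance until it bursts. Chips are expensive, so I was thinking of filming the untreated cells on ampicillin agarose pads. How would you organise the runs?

Put your untreated cells in the chip too, from the first run. Give them the same flow rate, ampicillin and medium switch, leave out only the sucrose, and measure the delay against them.

In E. coli MG1655 in LB with 50 μg/mL cephalexin at 37°C, perfused bulges last longer on average than those on pads with no protectant present. That isn't established for your organism, drug or medium, but assume your chip may shift lifetimes, which a pad comparison would attribute to sucrose.

You may wonder what causes it in E. coli. The likely answer is that flow detaches some bulges, which then persist without growing, although other chamber conditions could contribute. Your control is valid either way.

To check your chip, split one culture between chip and pad, both with ampicillin and the same sucrose-free medium, and score them identically. A reproducible difference disqualifies pads. If chip lifetimes are longer, try recording detachment as its own outcome, with the detached fraction for each condition. Budget a control channel for every sucrose run.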